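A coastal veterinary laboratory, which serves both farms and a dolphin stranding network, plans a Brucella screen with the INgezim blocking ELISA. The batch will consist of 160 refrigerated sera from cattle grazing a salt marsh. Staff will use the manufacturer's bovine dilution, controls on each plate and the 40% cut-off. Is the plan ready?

One kit serving several species should prompt a check that its settings suit the samples. A blocking assay registers any interference with binding as inhibition, so its threshold is dependable only where the background from negative sera has been allowed for. Trouble arises when the settings are carried to serum with a different background. In dolphins, livestock dilutions of 1:5 and 1:10 yield false positives, probably from nonspecific or cross-reactive blocking, and 1:20 is the provisional choice.

These sera, however, come from cattle, for which the dilution and cut-off were established. Nothing is being carried across species, and the laboratory's other work has no bearing on this batch. Extra dilution would depart from the validated method and could lose weak positives. The laboratory should run the plates as planned, confirm that the controls pass, and handle any reactors by its normal procedure.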